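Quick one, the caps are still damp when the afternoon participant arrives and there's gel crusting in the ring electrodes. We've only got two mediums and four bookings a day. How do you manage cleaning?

Wash each cap as soon as it comes off, and dry it with a towel and a fan. Alternate the two mediums, so that each gets a whole session to dry.

If the electrodes detach, take them out first. Keeping the connectors dry, soak in lukewarm water for about five minutes, then clear each ring with a soft toothbrush or a dental water jet on low. Crusted gel may need ten to fifteen minutes, but avoid metal tools and overnight soaks, which damage the electrodes. Disinfect with the manufacturer's approved product for its stated contact time, then rinse well, finishing with distilled water. Check the soak times in your manual if the electrodes are active.

Press the cap in a microfibre towel without wringing, then put it over an open wire stand in front of the fan, which usually takes 30 to 60 minutes. A hairdryer on cold will finish the seams, but heat ruins the elastic. Slight dampness is mostly a comfort problem, though wet fabric can bridge electrodes.

Ask for head circumference at booking so that you can put a small or large between the mediums, and use only enough gel to make contact. If turnaround is still tight, buy a third medium, which is fairly cheap if you only need the fabric.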